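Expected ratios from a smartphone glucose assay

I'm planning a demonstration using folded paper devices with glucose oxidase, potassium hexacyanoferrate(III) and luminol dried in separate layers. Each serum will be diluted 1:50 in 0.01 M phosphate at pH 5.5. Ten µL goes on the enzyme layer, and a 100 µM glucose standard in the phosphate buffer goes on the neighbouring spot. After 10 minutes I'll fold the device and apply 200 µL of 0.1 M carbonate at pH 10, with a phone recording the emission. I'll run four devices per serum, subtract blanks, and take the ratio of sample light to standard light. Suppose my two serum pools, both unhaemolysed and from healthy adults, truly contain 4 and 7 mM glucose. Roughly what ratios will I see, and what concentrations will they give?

Your dilution brings the pools to 80 and 140 µM glucose, on either side of the standard. Both are far below the Michaelis constant of glucose oxidase, and oxygen is readily replenished in a thin wet spot, so each should convert about the same fraction to peroxide.

The main thing to weigh is that only the sample contains serum. Urate, ascorbate and protein thiols can consume peroxide, reduce hexacyanoferrate(III) or intercept luminol radicals. After dilution, though, you have roughly 6 µM urate, 1 µM ascorbate and 10 µM thiol, against up to 80 to 140 µM peroxide. Urate and albumin thiol react slowly with peroxide in mildly acidic solution, and the hexacyanoferrate, normally in large excess, stays in its own layer until the flush. The carbonate then dilutes the serum components further while mobilising that oxidant. Without haemolysis, there should also be little catalase or haem. A modest low bias is plausible, perhaps around 10%, but it would take much more to obscure your comparison.

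The phosphate deserves a look too, because it buffers weakly at pH 5.5. Serum contributes about 0.5 mM bicarbonate plus some protein, which could lift the sample towards pH 6. Glucose oxidase has a broad optimum, so that matters little. At readout, 20 µmol of carbonate overwhelms the 0.1 µmol of phosphate, giving both spots the same pH for emission. The paper and dried reagents are common to both, and your blanks account for luminol's background glow.

Expect ratios of roughly 0.8 and 1.4. Multiplying by 100 µM and the 50-fold dilution gives about 4 and 7 mM, possibly slightly low, with the second pool around 1.75 times as bright as the first. Make the standard a few hours ahead so its glucose anomers have equilibrated, as they already have in serum.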